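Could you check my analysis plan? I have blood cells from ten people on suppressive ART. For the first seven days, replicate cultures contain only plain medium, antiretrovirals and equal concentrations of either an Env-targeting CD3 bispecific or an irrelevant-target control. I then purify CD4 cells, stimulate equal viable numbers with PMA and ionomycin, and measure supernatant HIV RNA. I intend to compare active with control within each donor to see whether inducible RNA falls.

Go ahead as planned. Extra vehicle and agonist-only arms matter when cells receive a PKC agonist during pretreatment, since that can lower their later response and hide a bispecific's effect. Your cells first meet an agonist at the readout, so that concern does not apply.

For each donor, calculate 100 × (1 − active/control) from replicate medians and compare the replicates with a rank test. Confirm that control RNA sits comfortably above the quantification limit. Report all ten donors, describing any decrease as reduced inducible RNA, which does not itself prove killing.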